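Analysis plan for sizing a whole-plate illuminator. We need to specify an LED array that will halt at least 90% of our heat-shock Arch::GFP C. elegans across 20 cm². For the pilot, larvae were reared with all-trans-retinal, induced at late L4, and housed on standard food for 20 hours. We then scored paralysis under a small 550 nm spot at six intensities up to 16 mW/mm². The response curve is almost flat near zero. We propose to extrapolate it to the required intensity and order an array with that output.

We will not size the array from this curve, because it probably reflects a shortage of retinal. The animals left supplemented food at induction. Their free retinal would have become inadequate in something like 6 hours, while Arch needed about 12 to develop its full effect. Extra light cannot drive an opsin that lacks its chromophore, so extrapolation could lead us to buy a needlessly powerful lamp that still fails. Normalizing to GFP would not correct this, as unloaded protein also fluoresces.

The specification will come from these steps.

1. **Repeat the pilot with retinal present after induction.** Heat late L4 worms to 37°C for 30 minutes, then keep them dark at 20°C on bacteria containing 500 µM retinal.
2. Carry two comparison groups, one never supplemented and one following the old schedule. Similar flat curves in both, with strong responses under continuous feeding, would support our explanation.
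3. Confirm the cause by feeding fluorescent worms from the old schedule retinal at 24 hours and retesting at least 3 hours later. Most should regain the response.
4. Measure the continuously fed group at one fixed time between 12 and 24 hours. Compute each intensity as power divided by spot area. Cover 2–5 mW/mm², where about half should halt, and 11–16 mW/mm², where nearly all should.
5. Fit the fraction paralyzed against log intensity, allowing a plateau below 100%, and read off the intensity giving 90% within the measured range.
6. Multiply that value by 2,000 mm² to obtain the optical power needed at the plate. For example, 12 mW/mm² would require 24 W, before allowing for losses. Check plate heating before ordering.

If later assays require standard food, we will transfer at 24 hours, since loaded Arch remains functional for at least a day. Support for these timings and intensities is limited, so the purchase will rest on our own repeated curve.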